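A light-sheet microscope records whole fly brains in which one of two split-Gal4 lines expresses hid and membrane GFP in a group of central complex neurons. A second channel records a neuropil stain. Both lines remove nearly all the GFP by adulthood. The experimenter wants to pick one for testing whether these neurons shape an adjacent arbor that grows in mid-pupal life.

Start from what produces the signal. Mean GFP is approximately g × e(t) × M(t), where g is imaging efficiency, e is GFP per unit membrane, and M is the membrane present at age t.

The counterstain in the same region and depth shares roughly the same g, so R = mean GFP / mean counterstain cancels it. Controls of the same age approximately cancel e, giving:

Loss(t) = 1 − mean R(ablated, t) / mean R(control, t).

M includes living cells and debris, either of which may supply contact cues. It falls only as Hid accumulates, cells die and remnants are cleared, which can take days. Provisionally expect half to remain two days after onset, although this figure comes from few brains of one cell type.

By adulthood, early and late removal can reach the same plateau. Adult loss therefore cannot tell you what the growing arbor encountered.

It follows that you should measure loss at the start, middle and end of growth, including a line active at least 36 hours beforehand. Select the line with the greatest loss across that interval that preserves neuropil layers and input targeting.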